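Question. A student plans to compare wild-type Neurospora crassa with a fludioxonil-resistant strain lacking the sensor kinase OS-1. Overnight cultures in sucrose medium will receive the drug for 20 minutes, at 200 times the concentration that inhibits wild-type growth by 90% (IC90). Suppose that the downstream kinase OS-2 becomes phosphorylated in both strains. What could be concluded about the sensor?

Model answer. The experiment disables one component and scores only the end result. Wherever a second path leads to that result, a component can be important and still appear dispensable. For example, cells lacking a Golgi sorting factor can export protein at normal speed, because the cargo escapes through tubules instead.

Here, phosphorylation would show that the drug can reach OS-2 without OS-1 at this dose. Concluding that OS-1 is normally uninvolved could discard the main route.

A resistant sensor mutant can still signal when drug is in great excess. In Aspergillus fumigatus, the response needs the sensor at 1 and 10 times the IC90 but partly bypasses it at 100 times, by an unknown mechanism. Those limits may differ in Neurospora. The student should therefore test both strains with vehicle and all three multiples, and judge dependence at the lowest doses that clearly activate wild type. A flat mutant there, still responsive to osmotic shock, would support a requirement for OS-1 over that range.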